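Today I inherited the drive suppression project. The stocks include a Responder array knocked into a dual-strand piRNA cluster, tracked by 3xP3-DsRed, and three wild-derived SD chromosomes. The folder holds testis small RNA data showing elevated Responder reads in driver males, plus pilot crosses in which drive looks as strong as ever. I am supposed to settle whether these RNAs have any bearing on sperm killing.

What bothers me most is that DsRed still sits in the cluster. A strong euchromatic promoter might change how the transcripts there are made or routed, giving me reads from RNAs that do nothing. Deeper sequencing and bigger crosses would miss that. The evidence comes from a single construct and the mechanism is untested, but I won't trust a null until the marker is gone.

1. I'll look for flanking loxP sites. If they are present, I'll cross to Cre, collect DsRed-negative chromosomes and cross Cre out. Otherwise I'll edit the marker away or rebuild. PCR must show the marker absent and the array retained.

2. I'll put parental, marked and excised chromosomes into one background, with the excised one as my real test. I'll sequence testis small RNAs from exactly the genotypes I score. Insertion can lower the host cluster's own output, so I'll inspect that and include an empty, marker-free insertion.

3. I need to separate drive from survival. Sperm killers don't act in females, so heterozygous mothers give me w, the ratio of driver to non-driver progeny. A male with D driver and N non-driver progeny then scores D/(D + wN). I'll use ten or more males per genotype.

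4. I want the native satellite to supply extra RNAs as a second test. Kipferl knockout is a candidate, but more piRNAs in ovaries or more transcripts by RT-qPCR wouldn't establish more piRNAs in testes. It counts only after replicated sequencing shows that rise in my assayed males. Even then it is just supporting evidence, since other repeats change too.

5. I'll test all three drivers and ask which deplete Responder RNAs relative to a non-driver with equal repeat copy number. One that doesn't deplete them may ignore a supplement.

If drive weakens only after excision and the native test agrees, I'll report that the marker probably hid the effect. If the excised allele overexpresses and still does nothing, my conclusion covers only that dose and these haplotypes.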